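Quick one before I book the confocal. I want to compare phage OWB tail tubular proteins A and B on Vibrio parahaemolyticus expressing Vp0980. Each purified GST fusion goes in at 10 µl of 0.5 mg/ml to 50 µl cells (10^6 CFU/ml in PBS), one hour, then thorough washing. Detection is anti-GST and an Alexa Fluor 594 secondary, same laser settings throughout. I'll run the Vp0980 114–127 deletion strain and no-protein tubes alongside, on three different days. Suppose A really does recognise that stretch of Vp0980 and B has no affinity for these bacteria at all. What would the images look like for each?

You should see A outlining the Vp0980-expressing cells in red, as a rim or as patches around the edge, depending on how the receptor is distributed. On the 114–127 deletion strain, A should drop to about the no-protein background. B should look like the no-protein tubes on both strains, with cells visible in transmitted light but little or no red signal.

Since the antibody detects GST and you have no GST-only tube, I did wonder whether the tag could stick to the bacteria and light them up by itself. For that to spoil the comparison, it would have to bind tightly enough to survive thorough washing, and there is no particular reason to expect that of soluble GST on intact cells. More usefully, your design already tests it. B carries the same tag at the same protein concentration, roughly 80 µg/ml in the tube, and gets the same antibodies. Sticky GST would stain cells with both fusions and would have no reason to depend on fourteen residues of Vp0980. It would not give you a bright A, a dark B and loss of A staining on the deletion strain.

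So the simple expectation holds, and I would book the confocal. Across all three days, A on cells with intact Vp0980 should be the only combination with clear surface fluorescence.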